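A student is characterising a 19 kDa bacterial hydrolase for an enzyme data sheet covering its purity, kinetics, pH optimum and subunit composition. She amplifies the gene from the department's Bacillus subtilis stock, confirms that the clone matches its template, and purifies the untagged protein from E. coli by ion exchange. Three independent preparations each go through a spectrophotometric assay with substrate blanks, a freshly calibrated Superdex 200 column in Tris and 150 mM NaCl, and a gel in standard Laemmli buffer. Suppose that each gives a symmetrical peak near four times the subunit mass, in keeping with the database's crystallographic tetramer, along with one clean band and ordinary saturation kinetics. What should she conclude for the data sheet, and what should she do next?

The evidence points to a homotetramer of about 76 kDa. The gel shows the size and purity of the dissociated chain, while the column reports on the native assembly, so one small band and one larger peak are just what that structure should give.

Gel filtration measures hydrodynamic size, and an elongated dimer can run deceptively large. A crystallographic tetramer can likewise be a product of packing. Would the column have looked clearly different if the enzyme were something other than a tetramer? Elution varies roughly with the logarithm of size, so neighbouring assemblies lie close together. An elongated trimer could run near 76 kDa, and so could a larger assembly that partly dissociates as the column dilutes it. Rapidly exchanging species can also merge into one peak. Three preparations would repeat any such bias, and the crystal describes protein under very different conditions. A tetramer remains plausible, but the agreement is too coarse to exclude the alternatives.

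She should report the electrophoretic purity, the 19 kDa subunit and the kinetic constants, and enter an apparent native mass of about 76 kDa in Tris and 150 mM NaCl, with the tetramer marked provisional. Alongside any outstanding pH measurements, she should measure mass independently of shape by native mass spectrometry at several protein concentrations. The sheet can then list the species actually found, together with the buffer and concentration.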